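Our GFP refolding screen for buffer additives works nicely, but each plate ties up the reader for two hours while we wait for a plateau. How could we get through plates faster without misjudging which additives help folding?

Let the plates refold outside the reader. Stagger their starts, keep them sealed, dark and at the reader's temperature, and read each briefly at about 5, 15, 30 and 120 minutes. The early reads show speed, and 30 minutes may be enough for yield, since the last 10 to 20% of the signal can be immature protein slowly forming its chromophore.

To check, denature with 5 mM dithionite to reduce the chromophore, then dilute 100-fold into aerated buffer. If the reoxidation rate matches your tail, exclude the tail from folding scores.

Avoid relying on one early read or an extrapolated plateau, because additives such as arginine can slow folding while improving recovery. Keep the late read to catch these. Include additive-free refolding wells on every plate, and normalise to native GFP in each additive so that changes in brightness aren't mistaken for folding.

Before switching, pull those four time points from your existing curves and check that they pick the same hits. Keep continuous traces for confirming the winners.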